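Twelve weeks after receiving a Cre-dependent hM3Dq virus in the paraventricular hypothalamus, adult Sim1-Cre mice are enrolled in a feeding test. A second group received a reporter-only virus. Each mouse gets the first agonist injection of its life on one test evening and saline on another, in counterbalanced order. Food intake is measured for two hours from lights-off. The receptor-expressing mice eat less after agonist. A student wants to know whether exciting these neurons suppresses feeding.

**Question 1. Does the twelve-week interval suggest that prolonged overactivity has destroyed the neurons?**

No. That concern arises when adult neurons lose inhibition continuously, as after deletion of the GABA-A γ2 subunit. Such cells can seem simply disinhibited at four weeks and then die by weeks eight to twelve, so that later behavior reflects a lesion. These mice, however, had never received agonist before the test. The receptor is essentially idle without its ligand, and normal inhibition remained in place. The imposed excitation lasted hours, and feeding was measured during it. The usual acute interpretation applies, with no need for serial apoptosis cohorts or a gene replacement line.

**Question 2. How should the data be analyzed?**

First, confirm expression and injection placement in each brain, applying exclusion criteria without knowledge of the feeding results. Second, correct each intake measurement for spillage. Third, calculate each mouse's difference as intake after agonist minus intake after saline. Fourth, compare those differences between the receptor and reporter-only groups, using Welch's t test or the group-by-treatment interaction in a repeated-measures model. This separates receptor activation from effects of the drug itself. Fifth, check whether treatment order mattered. Finally, report the difference between groups with its confidence interval, treating the mouse as the experimental unit. As in any chemogenetic experiment, confirm that the agonist activates the targeted cells, for example with c-Fos staining after a terminal dose.

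**Question 3. What may the student conclude?**

If intake falls more in the receptor group than in controls, acute activation of these neurons suppresses feeding over the two hours tested. This agrees with the established role of the nucleus, whose destruction causes overeating. The student should report that result directly. It does not predict what months of activation would do, or show whether a daily rhythm in inhibition matters, because neither was tested.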